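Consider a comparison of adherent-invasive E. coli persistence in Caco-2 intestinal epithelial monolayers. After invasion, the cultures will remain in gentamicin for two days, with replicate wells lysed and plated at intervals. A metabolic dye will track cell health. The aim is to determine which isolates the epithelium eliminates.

A colony in this assay comes from a bacterium that was alive and sheltered in an attached cell at harvest. Between harvests, therefore:

Change in lysate count = divisions − deaths inside − departures.

Departures include free bacteria and those in shed cells. Gentamicin kills the former and washing removes the latter, so departure and intracellular death have the same effect on the count.

In THP-1 macrophages, some adherent-invasive E. coli do leave dying cells alive while bulk metabolism appears normal. That is grounds for testing Caco-2 cells, where the outcome may differ. To observe departures, we must let the bacteria survive outside briefly.

1. Choose the period of steepest loss and inspect the monolayer, because destruction of the cells also lowers counts.
2. Wash twice with PBS. Plate the final wash to see how many bacteria were already outside.
3. Add 1 mL of antibiotic-free culture medium for 2 h.
4. Collect and centrifuge the medium, then plate the recovered bacteria to obtain S, the count per well.
5. Lyse that well with 1% Triton and plate to obtain L.

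The released share is S/(S + L). It covers this interval only and includes bacteria in detached cells.

Reading S as departures assumes that bacteria do not multiply after leaving, since one doubling would make each count twice. Test this for every isolate. Remove medium from a spare well at 20 min, gently spin out epithelial cells, and plate it straight away and after 2 h at 37 °C. Optical density cannot resolve the first divisions of so sparse a population. Stable counts justify the 2 h interval. Rising counts call for a shorter one, with 20 min worth trying as long as release can still be detected.

If the shares are small and alike and the monolayers are whole, rank persistence by lysate counts. If a declining isolate has a large share, report both measurements and do not classify it as eliminated.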